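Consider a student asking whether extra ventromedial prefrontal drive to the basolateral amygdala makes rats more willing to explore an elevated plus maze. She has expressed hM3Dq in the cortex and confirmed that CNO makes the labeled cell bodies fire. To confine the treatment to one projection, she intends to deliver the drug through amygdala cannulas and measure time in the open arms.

A receptor that excites a cell body can reduce transmission from the same cell's terminals. Gq-coupled receptors can either facilitate or inhibit release, so cortical firing does not validate an amygdala infusion. For this connection in slices, a reasonable working expectation is that hM3Dq will shrink evoked currents by roughly a third. The mechanism is unknown, the evidence is slight, and laboratories disagree, so she must determine the direction herself.

She should co-express channelrhodopsin, wait about six weeks, and patch amygdala neurons in slices lacking the cortical cell bodies. Using light pulses paired 50 ms apart, she records five steady minutes, adds 10 μM CNO, and averages the closing five minutes. The percentage change, 100 × (CNO − baseline)/baseline, is tested two-sided. A smaller first response with a larger second-to-first ratio points to reduced release. Channelrhodopsin-only controls should show neither change.

Only increased transmission justifies running the maze as an activation experiment. That experiment should cross receptor expression with drug treatment and track locomotion.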